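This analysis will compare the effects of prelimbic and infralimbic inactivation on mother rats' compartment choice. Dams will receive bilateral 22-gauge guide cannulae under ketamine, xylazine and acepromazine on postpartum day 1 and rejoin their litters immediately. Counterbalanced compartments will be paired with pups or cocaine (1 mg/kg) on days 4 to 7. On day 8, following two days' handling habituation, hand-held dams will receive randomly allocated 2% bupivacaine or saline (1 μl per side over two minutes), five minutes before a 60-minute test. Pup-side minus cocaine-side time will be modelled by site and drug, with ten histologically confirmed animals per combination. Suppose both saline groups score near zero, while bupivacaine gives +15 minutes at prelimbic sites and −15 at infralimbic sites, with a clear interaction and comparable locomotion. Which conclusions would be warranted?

Bupivacaine blocks sodium channels, temporarily silencing neurons and passing fibres around the injector. Because it is given after conditioning, it tests the expression of an already learned choice. The score is relative, so a value near zero means that the two compartments attract about equal time on average, and need not mean that nothing was learned.

Surgery, handling and fluid infusion could each affect a mother's behaviour, but saline dams undergo all three, at the same sites and with the same volume. Random allocation also prevents systematic differences in earlier learning. To explain the result, these procedures would have to act selectively in bupivacaine dams and in opposite directions at the two sites. The matching saline scores give no sign of a site-specific procedural effect, so this concern does not alter the interpretation. Comparable locomotion likewise argues against a general motor explanation.

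We will therefore report the site-by-drug interaction, a difference of about 30 minutes between the two drug effects, followed by each bupivacaine-minus-saline contrast with its confidence interval. Provided both contrasts exclude zero, we will conclude that prelimbic inactivation shifts choice towards the pup compartment by about 15 minutes on the difference score, while infralimbic inactivation shifts it equally towards the cocaine compartment. Times in each compartment will be shown so that readers can see how those shifts arose.

The warranted conclusion is that the two sites make different, opposing contributions to this choice in early postpartum rats. Normal activity at the prelimbic site favours cocaine-associated cues relative to pup-associated cues, and normal activity at the infralimbic site favours the reverse.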